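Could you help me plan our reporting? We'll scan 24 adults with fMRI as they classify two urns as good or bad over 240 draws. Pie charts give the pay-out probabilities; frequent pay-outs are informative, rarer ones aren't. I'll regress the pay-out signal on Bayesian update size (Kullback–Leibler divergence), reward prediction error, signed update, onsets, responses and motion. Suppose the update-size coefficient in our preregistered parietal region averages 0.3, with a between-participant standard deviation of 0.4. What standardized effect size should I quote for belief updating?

Before attaching the label of belief updating to this coefficient, it is worth asking whether it could reflect surprise. In many tasks rare outcomes produce the largest updates, and parietal cortex responds to unexpected events. For surprise to generate your positive coefficient, though, it would have to rise with update size. Your design makes the rare pay-outs uninformative, so the most surprising draws produce no update, while the frequent ones move beliefs. An ordinary positive surprise response would therefore, if anything, pull your coefficient down. Reward prediction error and signed update are already in the model, so the estimate is also adjusted for reward and the direction of belief change.

The other consideration is what the denominator represents. The standard deviation of 0.4 includes both true differences between people and error in each person's estimate. With 240 draws that error should be moderate unless your regressors are strongly collinear, and the observed standard deviation is the conventional denominator anyway. It just means that the effect size describes consistency across participants under this design. Because the region was preregistered, its average is not inflated by selecting peak voxels.

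I would quote a one-sample Cohen's d (also written dz) of 0.3/0.4 = 0.75, with an approximate 95% confidence interval of 0.29 to 1.20. Alongside it, give the mean coefficient of 0.30, its standard error of 0.082 and its 95% confidence interval of 0.13 to 0.47, with t(23) = 3.67 and two-sided p of about 0.001. If the journal prefers a small-sample correction, Hedges' g is about 0.73. You can describe this as the effect of Bayesian update size on the pay-out response in the preregistered parietal region, adjusted for the other regressors.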